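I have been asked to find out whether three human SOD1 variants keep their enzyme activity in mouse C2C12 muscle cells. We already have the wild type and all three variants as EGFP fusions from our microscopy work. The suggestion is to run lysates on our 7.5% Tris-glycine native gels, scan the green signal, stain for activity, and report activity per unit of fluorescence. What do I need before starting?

I need tdTomato fusions first. On these gels, SOD1-EGFP migrates too close to the cells' own mouse SOD1 for accurate densitometry. The scan would look clean, but host enzyme would add clearing without fluorescence, probably flattering my weakest variants most. I will reclone, divide each tdTomato fusion's background-subtracted clearing by its fluorescence, and normalize to wild type on the same gel. Support for this swap is qualitative and comes from one cell line, so I will confirm that untransfected C2C12 lysate leaves the fusion positions uncleared. Our EGFP plasmids can still serve for microscopy and denaturing immunoblots.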